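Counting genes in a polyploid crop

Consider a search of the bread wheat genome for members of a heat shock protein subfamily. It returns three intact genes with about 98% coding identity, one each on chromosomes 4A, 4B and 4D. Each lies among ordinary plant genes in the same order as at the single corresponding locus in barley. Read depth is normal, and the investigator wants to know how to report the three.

Near-identical genes can mislead a count when each is cargo in another copy of a large integrated virus. That explanation requires a shared viral element around them. These three instead occupy the ancestral host position, as the gene order in barley shows, with one in each wheat subgenome. The ordinary interpretation therefore holds, and no element needs reconstructing. Report three host genes forming one homoeologous triad. In comparisons with diploid grasses, count one gene per subgenome and attribute the higher total to polyploidy.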